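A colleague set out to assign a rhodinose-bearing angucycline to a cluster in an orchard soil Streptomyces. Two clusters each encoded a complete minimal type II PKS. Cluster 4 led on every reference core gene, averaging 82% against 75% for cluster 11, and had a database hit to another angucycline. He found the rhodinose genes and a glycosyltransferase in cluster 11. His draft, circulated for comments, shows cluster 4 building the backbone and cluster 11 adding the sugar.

**Review:** Redraw the scheme with cluster 11 provisionally making the whole molecule. It has both the sugar genes and its own backbone machinery, so no missing function calls for cluster 4. Moderate core identity mainly indicates ancestry, and a true producer can lose every comparison while lacking a hit to a structural relative. Reserve the two-cluster model for evidence that demands it. Because findings vary among labs, test the revision by inactivating cluster 11's ketosynthase without disturbing the sugar genes. Production should stop, then return with complementation.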